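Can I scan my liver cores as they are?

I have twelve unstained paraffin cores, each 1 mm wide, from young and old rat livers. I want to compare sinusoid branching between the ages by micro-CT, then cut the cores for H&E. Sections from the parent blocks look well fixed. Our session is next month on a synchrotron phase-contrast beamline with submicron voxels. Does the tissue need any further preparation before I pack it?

Images like yours form when X-rays are slightly phase-shifted by tissue relative to wax, producing edge fringes as they travel to the detector. Recording that faint signal well takes plenty of photons and a coherent beam.

Laboratory scanners have much less flux and coherence, so liver in wax sometimes shows little detail on them. When a careful pilot fails there, freeze-drying fixed tissue improves contrast by filling its spaces with air, at the cost of about a third of its length.

You are going to a synchrotron, so that shortage does not apply. Take the cores as they are.

Mount each one rigidly, avoiding bubbles and cracked wax. Have the beamline scientist help set energy, propagation distance and exposure, then reconstruct with the usual phase retrieval. Results vary among facilities, so confirm on the first core that you can follow sinusoids from slice to slice. Keep those settings for both ages. Afterwards, cut your H&E sections and match them to the volumes using vessels as landmarks.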